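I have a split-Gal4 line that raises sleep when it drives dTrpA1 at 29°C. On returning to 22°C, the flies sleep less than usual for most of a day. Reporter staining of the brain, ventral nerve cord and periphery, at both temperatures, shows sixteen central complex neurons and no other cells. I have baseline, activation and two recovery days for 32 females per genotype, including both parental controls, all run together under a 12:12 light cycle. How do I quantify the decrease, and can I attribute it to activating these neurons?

A decrease after induced sleep can mislead when a driver also labels the ventral nerve cord, because brain cells may induce the sleep while cord cells cause the later drop. That possibility calls for repeating the experiment with tsh-Gal80. Your staining covers the cord at both temperatures and finds only the sixteen brain neurons, so there is no cord expression to subtract. Go ahead with the standard analysis.

1. Remove flies that died during the run, applying the same rule to every genotype. Score sleep as five or more consecutive minutes of inactivity.

2. Total each fly's sleep for baseline, activation and each recovery day. Keep separate light and dark totals too, and always compare matching clock times.

3. Subtract each fly's baseline from its later totals. For each day, calculate effect = mean experimental change − mean control change. Do this against each parental control, since warming alters sleep by itself.

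4. Test those differences directly and report confidence intervals, allowing for multiple comparisons. The experimental flies should differ from both parents in the same direction.

5. Plot sleep in 30-minute bins to show when the decrease begins and whether it has resolved by the second recovery day. Plot activity per waking minute alongside it to look for hyperactivity or impaired movement.

6. Use video to exclude grooming, feeding or seizures during the apparent sleep. Apply graded mechanical stimuli to confirm that the flies are harder to rouse but wake to a strong stimulus.

7. Repeat the run with an independent cross, keeping the same sex and lighting.

If these checks hold, you can report that activating these neurons induces sleep and leads to a subsequent decrease. Describe that as consistent with reduced sleep pressure. To strengthen the homeostatic interpretation, vary the duration of heating and ask whether more induced sleep brings a larger decrease.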